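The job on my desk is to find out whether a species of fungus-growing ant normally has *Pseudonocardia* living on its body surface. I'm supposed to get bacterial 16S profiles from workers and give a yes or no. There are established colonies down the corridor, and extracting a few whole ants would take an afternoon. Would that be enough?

I couldn't interpret a positive. In Panama, almost indistinguishable *Pseudonocardia* live in some species' guts and on others' chest plates, so whole ants won't give me a location. Captives there can also carry surface Actinobacteria that aren't found on wild workers. How widely that applies is still open, so I shouldn't assume my ants are exempt.

I need newly emerged workers and foragers preserved straight from wild nests. I'll dissect plates and guts and sequence them separately, with blanks and no culture step. If the plates are negative, I'll say "not detected there," since I could miss thin growth or another body site. Earlier reports count only if they sequenced fresh field cuticles.

Could the corridor colonies ever serve? I'd need field-preserved workers from a few of those same colonies, with *Pseudonocardia* matching the captives' in sequence, location and rough relative abundance across plates, remaining cuticle and guts. I have no such material, so I'll arrange a collection and answer from wild ants.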